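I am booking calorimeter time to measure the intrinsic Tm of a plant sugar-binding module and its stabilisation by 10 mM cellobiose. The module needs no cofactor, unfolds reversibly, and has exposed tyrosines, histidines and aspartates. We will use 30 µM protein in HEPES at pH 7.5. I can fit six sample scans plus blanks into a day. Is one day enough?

One day covers triplicates with and without sugar, assuming that the protein starts out bare and that the sugar bottle adds only sugar. Nothing in that schedule tests either assumption. Any unlisted substance that binds the folded protein will move the transition upward, whichever instrument records it.

Your histidines and aspartates could retain metal met during purification, and concentrated cellobiose could bring more: one part per thousand, by moles, would be 10 µM. The first would exaggerate intrinsic stability, and the second could exaggerate the sugar's effect. I can't say that your module does this, but it is worth finding out while you have the instrument.

Book two days, with a third in reserve. Proteins that aren't metalloproteins can still carry zinc that may raise their Tm, so you need six untreated scans and six using Chelex-treated material. Beforehand, equilibrate washed resin until its pH is steady, and mix it separately with protein, buffer and cellobiose, at around 50 mg/mL for an hour. Remove it, verify pH and concentration, and keep the scan rate constant. If treatment clearly lowers Tm, use the spare day to see whether 1 mM EDTA agrees and whether one equivalent of zinc reverses the drop. Base your reported values on the treated scans.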